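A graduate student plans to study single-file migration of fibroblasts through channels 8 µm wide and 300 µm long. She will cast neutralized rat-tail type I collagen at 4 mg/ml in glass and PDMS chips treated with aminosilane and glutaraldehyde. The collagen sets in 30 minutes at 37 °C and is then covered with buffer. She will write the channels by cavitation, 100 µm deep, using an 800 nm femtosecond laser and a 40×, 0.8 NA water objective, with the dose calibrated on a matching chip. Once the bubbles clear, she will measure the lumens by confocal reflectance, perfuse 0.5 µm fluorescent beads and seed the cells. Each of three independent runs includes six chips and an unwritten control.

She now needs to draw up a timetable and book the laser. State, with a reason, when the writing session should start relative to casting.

A cavitation bubble makes a channel largely by pushing collagen fibrils aside and packing them into a wall. The lumen left after the bubble disappears therefore depends on how the network resists expansion and how much it recoils. For a channel only 8 µm wide, a change of a few micrometres could decide whether a fibroblast enters at all.

Several possible difficulties have little bearing on the timetable. The aminosilane and glutaraldehyde anchor the gel, making detachment unlikely, but they act at the chip surface and should not cure the bulk collagen. A depth of 100 µm is comfortable for this wavelength and objective. Buffer prevents drying, and because cells are seeded afterwards, their survival gives no reason to hurry.

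The important question is whether a gel that has set has also stopped changing. At 30 minutes there is a continuous network, but remaining collagen can still join fibrils, and contacts between fibrils can strengthen over the following hours. Writing into that young network risks oversized or irregular cavities and walls that do not keep their shape. Six chips written in succession could also respond differently simply because they differ in age.

Would calibration take care of this? It would only do so if the material stayed the same between calibration and writing. Reflectance and beads would reveal faulty channels, but only after the laser session had been spent, while the unwritten control says nothing about lumen stability. By the next day, changes should be much slower, and an hour between chips should matter far less. We can be fairly confident of that benefit, although mechanism alone cannot tell us the shortest adequate wait.

She should therefore cast the day before and book writing to start about 24 hours after casting, keeping the chips under sterile buffer at 37 °C. The calibration chip should be cast and aged alongside the others, and the same interval should be used in all three runs.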